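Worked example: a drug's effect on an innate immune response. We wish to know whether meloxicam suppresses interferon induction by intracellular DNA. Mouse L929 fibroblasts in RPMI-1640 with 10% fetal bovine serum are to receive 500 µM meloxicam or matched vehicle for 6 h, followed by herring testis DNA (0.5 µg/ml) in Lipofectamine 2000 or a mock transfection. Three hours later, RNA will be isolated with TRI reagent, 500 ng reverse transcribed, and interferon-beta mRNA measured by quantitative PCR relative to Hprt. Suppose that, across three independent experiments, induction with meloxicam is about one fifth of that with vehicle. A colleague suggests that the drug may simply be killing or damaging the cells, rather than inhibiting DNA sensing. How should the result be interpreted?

Let's follow one fibroblast. It spends six hours in serum-containing medium with meloxicam, some of which is bound to albumin. It then takes up DNA complexes, activates cGAS and STING, and begins transcribing interferon-beta. We lyse it three hours later, so its total drug exposure is at most nine hours. The dose is high, but this is a short exposure for a robust cell line.

Suppose it dies along the way. It detaches or loses its RNA, taking its Hprt transcripts with it. We reverse transcribe the same 500 ng from each sample and measure interferon relative to Hprt, so having fewer cells does not itself lower our result. For death to explain a fivefold drop, roughly four fifths of the recovered Hprt would have to come from dying, unresponsive cells that still held intact RNA. Injury on that scale should be conspicuous under the microscope and is unlikely here.

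Now suppose our cell is alive but stressed. It could retain existing Hprt mRNA while taking up less DNA or making new transcripts less efficiently, and normalisation would not correct that. At 500 µM, some such contribution is possible. To explain the whole result as general damage, though, we would need to lose about 80% of the cell's capacity to respond within hours, which is a much stronger claim than mild toxicity. Parallel wells tested for ATP and for induction of an unrelated gene would address it directly.

We should read the result as a real, roughly 80% suppression of DNA-induced interferon-beta mRNA under these conditions, with simple cell killing an unlikely explanation. Comparable morphology, RNA yield and raw Hprt Ct values would reinforce that reading. The experiment does not locate the affected step or establish an effect at therapeutic doses. Before claiming specific inhibition of DNA sensing, we would compare transfected poly(I:C) and a STING agonist that needs no transfection.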